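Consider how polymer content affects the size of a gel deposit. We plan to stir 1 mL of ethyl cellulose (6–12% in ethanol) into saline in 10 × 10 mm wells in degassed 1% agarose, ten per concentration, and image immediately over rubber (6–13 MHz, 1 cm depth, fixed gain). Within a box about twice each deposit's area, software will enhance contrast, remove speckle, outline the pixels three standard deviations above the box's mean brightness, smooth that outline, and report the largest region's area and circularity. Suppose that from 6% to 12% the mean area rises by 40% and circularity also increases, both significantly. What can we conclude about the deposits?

If the conclusion proved wrong despite degassed agarose, rubber backing and fixed gain, the likely source would be the outlining, which none of those precautions checks. Bubbles or well edges might be included and dim gel missed. Stray echoes would need to track concentration consistently to produce a 40% difference, and the precautions make that less likely. Missed gel, however, follows directly from the threshold.

The mean and standard deviation come from a box that is about half deposit, so the contrast between gel and background inflates both. If background has brightness 0 and gel 100, the mean is 50, the standard deviation is 50, and the threshold is 200, which selects nothing. Real images have bright tails, but for any distribution, no more than 10% of values can lie three standard deviations or more above the mean. The selected pixels can therefore cover at most about a fifth of the deposit, and probably much less. Contrast enhancement and despeckling cannot escape that limit, and ordinary smoothing will not recover the missing boundary.

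The largest region will thus be a bright fragment, such as a reflective surface or dense clump. Polymer content can readily change such fragments by altering precipitation, scattering and shadowing. A patch growing from 5% to 7% of an unchanged deposit would supply the entire 40% increase, and its circularity would say little about the deposit's shape. With the method as described, this mismeasurement is essentially certain.

The result shows only that the brightest patches become larger and rounder in the processed images. Whether the deposits do so remains unknown. The images should be reanalysed with a threshold derived from a separate gel-free background region, and the outlines checked against manual tracings or photographs of sectioned deposits.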